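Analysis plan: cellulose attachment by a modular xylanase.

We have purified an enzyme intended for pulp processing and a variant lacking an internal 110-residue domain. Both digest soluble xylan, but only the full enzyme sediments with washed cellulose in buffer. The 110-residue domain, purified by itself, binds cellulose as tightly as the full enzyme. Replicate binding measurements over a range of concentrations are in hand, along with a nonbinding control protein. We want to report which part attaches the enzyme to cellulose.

The usual reading credits a lost activity to the deleted domain, and it can fail when a large deletion disables a neighboring segment that really holds the activity. Continued xylan digestion would not rule that out. Here, however, the domain binds with full strength when no neighboring segment is present. The assay also contains only purified components, so no cellular partner or localization needs to be inferred. We will make the usual assignment and analyze the data as follows.

1. We will calculate bound protein as the amount added minus the amount remaining in the supernatant. All amounts will be molar, because the constructs differ in size.

2. At matched protein concentration and cellulose loading, retained binding will be (variant − nonbinding control)/(full enzyme − nonbinding control). All three values will come from the same run. The isolated domain will be scored in the same way.

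3. We will report means and confidence intervals across independent runs. Their spread will determine whether the deletion variant is described as binding weakly or as having no detectable binding.

4. We will plot bound against free protein for the full enzyme and the isolated domain, and report apparent affinity and capacity where the curves approach saturation. We will not fit an affinity to a variant that cannot be distinguished from the control.

5. Xylan digestion will be reported separately, as evidence that catalysis on soluble substrate does not require this domain.

6. The report will state that the domain is necessary and sufficient for cellulose binding under these conditions. It will make no claim about which residues touch the cellulose. That question would call for surface substitutions within the folded domain.

No scan of the flanks or series of linker replacements is needed for this conclusion. Neither damage to a neighbor nor altered spacing could explain binding by the domain alone.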